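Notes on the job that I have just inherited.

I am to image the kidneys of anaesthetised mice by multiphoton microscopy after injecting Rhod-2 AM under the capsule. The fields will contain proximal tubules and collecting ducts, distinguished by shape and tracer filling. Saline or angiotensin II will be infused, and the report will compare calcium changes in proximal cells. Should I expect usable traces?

One deposit of dye has to serve a mixed tissue, and any cells that it cannot reach will pass for quiet ones. Collecting ducts have exactly this trouble. They stay nearly unlabelled by this route, even with sulfinpyrazone, probably because access is poor. Studying them would mean micropuncture, and then separating drug effects from their spontaneous threefold peaks.

But that can spoil my answer only if duct cells contribute to it. The report covers proximal cells, which subcapsular injection does load, and I can tell the segments apart. Dark ducts won't enter any of my numbers. I expect usable proximal traces, whatever angiotensin turns out to do, so I will inject under the capsule and run the saline comparison as planned.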